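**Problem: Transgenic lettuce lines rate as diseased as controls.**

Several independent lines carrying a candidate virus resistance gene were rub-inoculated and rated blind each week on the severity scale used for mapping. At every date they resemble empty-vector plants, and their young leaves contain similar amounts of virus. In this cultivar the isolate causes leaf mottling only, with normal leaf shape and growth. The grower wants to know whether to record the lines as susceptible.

**Action:** Record them as susceptible and keep the existing scale. A mapping scale can hide resistance when it merges several symptoms and one persists after another has been suppressed. Here mottling is the only symptom, so the rating already measures it directly, and the unchanged viral load agrees with it. There is nothing to gain from rescoring. Before rejecting the gene itself, confirm that the lines express the intended splice isoform and accumulate the protein. If they do, and the result repeats, move on to the next candidate.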